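## Corners tend to start waves

In isolated chick retina, bench experience is that corners tend to start waves of spreading depression, so a square piece puts your recording at risk. These waves travel a few millimetres per minute and can suppress light responses across a small piece within a minute or two. Your best bet is to round every corner and handle the tissue gently.

Minor mechanical injury triggers these waves in bird retina. Corners may be vulnerable because of their shape, or simply because cutting and handling injure them.

## Preparing the piece

Bird retina is usually hard to record from, but expect several hours of light responses from a good preparation made as below. This is not a like-for-like comparison, since handling, magnesium, retinal region or laboratory differences could also be responsible. Rounding is workable, but not shown to be better on its own.

Dissect under infrared light in oxygenated Ringer with 0.4 mM MgSO4 added to the base 2 mM.

1. Open and halve the eye, and remove the vitreous.
2. Cut a roughly 4 × 4 mm central dorsal slab, avoiding the pecten, optic disc and area centralis. A square is workable at this stage.
3. Flatten it ganglion-cell-side down on filter paper, blotting briefly from below.
4. Peel off the sclera, choroid and pigment epithelium, then resubmerge and free the retina.
5. Cut a piece 2–3 mm across and round every corner. As precautions, exclude folds even if the piece ends up smaller, and sketch its orientation instead of notching it.
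6. Transfer it on a spoon, guiding it gently with forceps. Trim away forceps damage in the chamber.
7. Brush it onto the array ganglion-cell-side down. Wick away the fluid, then add Ringer as soon as the tissue meets air.
8. Allow about 30 minutes for attachment, and perfuse with normal Ringer at 37 °C.

Watch for an advancing milky front, and confirm stable flash responses before treating silent cells as unresponsive.

If waves keep appearing, cut square and rounded pieces from the same eyes, noting where forceps touch and where waves begin. Waves from untouched corners point to shape or cutting, while waves from forceps marks point to handling.

## How far it holds

This experience comes from multielectrode recordings of dorsal retina from male Shaver Brown chicks up to two weeks old. Assume similar fragility in other regions, ages and birds, and check before relying on the method there. Squares remain fine where they already give stable responses, as in routine mouse work.

For chick retina, cut a rounded, fold-free piece, carry it on a spoon, and trim off any forceps damage.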